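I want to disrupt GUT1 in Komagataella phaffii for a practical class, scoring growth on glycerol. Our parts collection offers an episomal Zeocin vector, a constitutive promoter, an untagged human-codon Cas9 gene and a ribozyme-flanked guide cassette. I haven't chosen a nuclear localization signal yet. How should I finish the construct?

You'll be relying on a short tag to take a large protein across an internal barrier. That can fail when tag, cargo and host suit one another badly, leaving a sound enzyme cut off from its substrate. Either this or the reverse, a toxic excess in the nucleus, may be why the nuclease MAD7 edits poorly in this yeast with the standard SV40 signal, and can do tenfold better with the host's Set7 signal. MAD7 therefore calls for screening signals and coding sequences together.

Your cargo, however, is Cas9, which edits K. phaffii well with SV40, so enough of it must reach the nucleus. Fuse one SV40 signal to its C terminus, just before the stop codon, add your guide, and transform and score as usual.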